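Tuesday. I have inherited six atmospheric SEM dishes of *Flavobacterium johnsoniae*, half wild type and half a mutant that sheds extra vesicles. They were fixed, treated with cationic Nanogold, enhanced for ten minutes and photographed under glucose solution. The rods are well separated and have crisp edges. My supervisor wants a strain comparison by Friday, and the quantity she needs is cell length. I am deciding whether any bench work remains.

These pictures form because positive gold particles stick to negative bacterial surfaces, and enhancement grows them until they scatter electrons strongly. Released vesicles stay dim under that treatment, probably from carrying too little metal, so counting them would require an osmium, thiocarbohydrazide, osmium, uranyl acetate and lead counterstain.

My measurement, though, is cell length, and gold alone draws cell boundaries well. The existing images will do. I will check the scale calibration, measure each fully visible rod from pole to pole, and compare the strains using dish averages.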